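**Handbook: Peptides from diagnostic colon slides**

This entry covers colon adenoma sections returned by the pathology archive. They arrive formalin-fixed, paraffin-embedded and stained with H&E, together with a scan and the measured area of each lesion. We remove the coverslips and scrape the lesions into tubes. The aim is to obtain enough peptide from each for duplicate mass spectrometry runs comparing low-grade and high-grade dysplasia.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8. **Withhold DTT and iodoacetamide**, because adding them now can forfeit four-fifths of the peptides. Eosin is the suspected cause.
2. Shake cleared lysate for 10 minutes with SP3 beads (tenfold the protein mass) and 2.5 volumes of acetonitrile to capture protein.
3. Wash on a magnet, twice with 70% ethanol and once with acetonitrile. **Washing before reduction and alkylation is what preserves yield.**
4. Resuspend in 80 µL of 50 mM ammonium bicarbonate. To reduce and cap cysteines, use 10 mM DTT (50 °C), then 20 mM iodoacetamide (22 °C, dark), for 45 minutes each.
5. Incubate with 1:50 trypsin overnight at 37 °C. Repeat the dose for four hours to finish digestion.
6. Remove residual SDS by adding formic acid to 1%, then acetonitrile to 95%. Bind for 10 minutes, rinse with acetonitrile and elute in 2% DMSO.

Because support comes only from brain, first confirm fluorometrically that matched stained and unstained colon give similar yields.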